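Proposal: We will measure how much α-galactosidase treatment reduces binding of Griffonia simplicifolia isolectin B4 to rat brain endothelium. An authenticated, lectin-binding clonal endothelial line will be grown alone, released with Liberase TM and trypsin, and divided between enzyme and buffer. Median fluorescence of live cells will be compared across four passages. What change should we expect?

Review: This resembles a risky design, in which one marker's signal is assigned to a cell type outside its familiar setting. Other lineages can then bind the marker and be mistaken for the target. In rat brain arterioles dissociated with these enzymes, Griffonia lectin can stain smooth muscle instead of endothelium, although labs differ and such digests need checking against CD31.

That confusion requires a second lineage in the tube. An authenticated endothelial clone grown alone supplies none, so any cellular signal belongs to endothelium.

Proceed as written. The isolectin recognises terminal α-galactose, which the enzyme removes, so fluorescence should fall, by an amount that depends on how complete the digestion is. Subtract unstained background, calculate the treated-to-buffer ratio for each passage, and report it as the change in binding to this endothelial line.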